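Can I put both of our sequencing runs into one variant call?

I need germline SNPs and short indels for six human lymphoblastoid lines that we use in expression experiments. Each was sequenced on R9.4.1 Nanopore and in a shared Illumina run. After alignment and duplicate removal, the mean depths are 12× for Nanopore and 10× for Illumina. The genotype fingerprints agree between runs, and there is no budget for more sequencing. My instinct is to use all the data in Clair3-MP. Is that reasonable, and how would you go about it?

Your Illumina depth is 10×, and that decides the matter in favour of your plan. Below roughly 15×, short reads leave many alleles with too little support, so even a modest Nanopore run helps. Expect something like half the overall error of Illumina alone.

Using everything goes wrong when the short reads are already adequate. If you had 30× Illumina, these same long reads would mainly introduce poorly supported candidates and inconsistent indel lengths in repeats. The error could then be around three times higher than with Illumina alone, even with a model trained for that coverage. Your lines are far from that condition.

I would proceed as follows.

1. Look at the depths for each line, to be sure that the means describe all six.
2. Confirm that both alignments use the same reference, and select a model intended for Illumina with R9.4.1 reads.
3. Obtain both kinds of reads for a truth sample that was left out of the model's training. Downsample them to 10× Illumina and 12× Nanopore.
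4. Call that sample with Clair3 on each platform, and with Clair3-MP on the pair. The better single-platform callset is your baseline.
5. Score SNPs and indels separately against the truth. Do this for the whole genome and again for homopolymers, tandem repeats and duplications.
6. Work out (1 − joint F1)/(1 − baseline F1) for each category you need. Anything below one means that combining has reduced the error.
7. With that confirmed, run all six lines jointly and record the depths and model version.

Keep the truth sample in the procedure, because the 15× guide comes from narrow evidence and results elsewhere have been mixed. Repeat the check if you change caller or Nanopore chemistry. With the data you describe, using both runs is the sensible choice.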